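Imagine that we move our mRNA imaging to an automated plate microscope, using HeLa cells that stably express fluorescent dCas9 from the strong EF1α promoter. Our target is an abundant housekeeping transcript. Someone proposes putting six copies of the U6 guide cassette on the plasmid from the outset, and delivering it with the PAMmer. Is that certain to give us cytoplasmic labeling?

No, but it belongs in the first pilot. With one cassette, guide dose can limit relocation, making a usable spacer look dead on any microscope. Extra copies help for ACTB and GAPDH in CMV-dCas9-EGFP U2OS cells. Our line might need a different dose, and six is no established optimum.

So we compare one with six, each with PAMmer and a copy-matched non-targeting control, at equal total DNA. We measure cytoplasmic intensity and the cytoplasm-to-nucleus ratio in transfected cells. We adopt six if it improves labeling above its control and smFISH agrees.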